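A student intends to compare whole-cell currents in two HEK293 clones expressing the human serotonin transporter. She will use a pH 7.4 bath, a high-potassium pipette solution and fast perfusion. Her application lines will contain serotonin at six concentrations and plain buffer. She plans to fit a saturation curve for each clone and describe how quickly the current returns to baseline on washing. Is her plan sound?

**1. When can this kind of protocol mislead?**

It can mislead with high-affinity lipophilic amine substrates, such as naphthylpropane-2-amines. These can produce small currents, bell-shaped curves and a rebound at pH 7.4. Even at pH 5.5, where saturation returns, rebinding can make their washout resemble slow release. Results differ from lab to lab, so anyone using them should compare both pH values and check decay with a direct switch into saturating blocker.

**2. Does her experiment contain what causes that trouble?**

No, her only substrate is serotonin. It is the reference against which those distortions are recognized, and pH 7.4 is the right condition for studying it alone. With no lipophilic amine applied, an acid bath would have nothing to correct.

**3. How should she proceed?**

Her plan is sound. She can fit steady-state currents to I = Imax × [S]/(Km + [S]) and fit each return to baseline with a single exponential, reporting it as a current decay rate with the ionic conditions. She should keep her pH 7.4 bath and buffer washes and go ahead.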